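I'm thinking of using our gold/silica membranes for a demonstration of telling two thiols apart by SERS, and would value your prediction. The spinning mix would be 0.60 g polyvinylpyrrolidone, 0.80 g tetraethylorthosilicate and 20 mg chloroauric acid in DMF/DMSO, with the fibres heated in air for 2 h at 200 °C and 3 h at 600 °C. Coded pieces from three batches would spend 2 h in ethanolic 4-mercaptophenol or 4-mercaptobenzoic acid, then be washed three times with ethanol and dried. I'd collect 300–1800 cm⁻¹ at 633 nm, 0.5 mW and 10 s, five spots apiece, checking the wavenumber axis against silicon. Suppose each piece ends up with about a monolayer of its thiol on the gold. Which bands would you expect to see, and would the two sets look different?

I'll start with what the membrane could contribute by itself. Polyvinylpyrrolidone, DMF and DMSO all have Raman bands, and charred polymer would give broad humps near 1350 and 1590 cm⁻¹, right among the thiol bands. But three hours at 600 °C in air should remove the solvents and burn the polymer out of such thin fibres, while the gold salt becomes metal. It would take substantial carbon beside the gold to rival an aromatic thiol monolayer, and I expect only traces. Silica scatters weakly, giving at most a broad background around 400–500 cm⁻¹. Ethanol washes away unbound thiol and evaporates, leaving the gold–sulfur bonds intact.

Next I wonder about the laser. On hot spots, 4-mercaptobenzoic acid can lose its carboxyl group, giving thiophenol bands near 1000 and 1022 cm⁻¹. Most of the layer would have to react to erase its signature, which is unlikely on gold at 0.5 mW for 10 s. Small extra peaks are the most I'd expect.

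So I expect the two sets to look clearly different, although both will have strong ring bands near 1075–1080 and 1580–1600 cm⁻¹. For 4-mercaptobenzoic acid, those two should dominate, at about 1077 and 1587 cm⁻¹, with weaker bands near 520, 1140 and 1180 cm⁻¹. Its carboxyl group should add features near 845 and 1370–1420 cm⁻¹ if deprotonated, or a weak band near 1700 cm⁻¹ if protonated. For 4-mercaptophenol, I expect bands at approximately 390, 635, 825, 1010, 1080, 1170, 1490 and 1595 cm⁻¹, with no carboxyl features. Absolute intensities will vary between spots and batches, so I'd sort the coded pieces by pattern, using the prominent 390, 635 and 825 cm⁻¹ group for the phenol and the two dominant ring bands plus carboxyl features for the acid.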